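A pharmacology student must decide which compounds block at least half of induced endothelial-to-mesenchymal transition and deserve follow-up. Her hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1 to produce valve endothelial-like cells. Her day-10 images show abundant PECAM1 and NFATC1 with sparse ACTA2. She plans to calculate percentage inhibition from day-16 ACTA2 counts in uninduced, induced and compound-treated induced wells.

Question 1. What could distort her shortlist?

Inhibition is 100 × (I − D)/(I − U), where I, D and U are the ACTA2-positive fractions in induced, drug-treated and uninduced wells. Her cells can turn mesenchymal spontaneously despite good day-10 images, probably through earlier BMP4 and TGFβ1 exposure. If U rises, the denominator shrinks and the percentages become unreliable.

Question 2. How should she obtain a dependable baseline?

Unless her batch is proven stable, she should remake it, specifying progenitors from day 4 to day 10 in E6 with 100 ng/mL VEGF alone. Uninduced wells continue at that concentration until day 16. Induced wells, with or without compound, receive 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in its place.

Question 3. When can she trust her selections?

Findings differ across laboratories, so she must verify her own line at day 16. Controls should preserve cobblestone morphology, PECAM1 and nuclear NFATC1, without markedly more COL1A1, POSTN, CDH2 or TWIST1 than on day 10. As a rough guide, U should be around one-seventh and I around one-half.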